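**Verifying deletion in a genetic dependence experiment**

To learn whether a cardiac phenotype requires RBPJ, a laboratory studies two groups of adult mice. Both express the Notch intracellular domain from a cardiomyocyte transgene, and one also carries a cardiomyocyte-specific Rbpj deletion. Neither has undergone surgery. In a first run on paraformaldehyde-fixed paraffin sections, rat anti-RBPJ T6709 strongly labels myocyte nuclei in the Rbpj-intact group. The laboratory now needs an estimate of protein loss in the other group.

A stain can demonstrate loss only if it labels cells that retain the protein. T6709 can fail this requirement in ordinary resting heart, where Notch activity is low, because its signal follows activation. That setting calls for a total-RBPJ antibody such as D10A4. Here, however, the transgene drives Notch signaling in the cells being scored, and the intact group stains strongly. The laboratory can proceed with the antibody it has.

1. Cut matching ventricular levels from both groups and process them together, so that handling does not differ by genotype.
2. Dewax the sections and repeat the retrieval that worked in the first run. Heating at pH 9 is suitable for this material.
3. Block with 5% BSA. Incubate overnight at 4°C with T6709 at the established dilution and a cardiomyocyte marker from another host, such as mouse anti-α-actinin.
4. Apply secondaries for one hour at room temperature, choosing cross-adsorbed reagents that distinguish rat from mouse. Include a section without primaries to reveal background.
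5. Outline the cells with wheat germ agglutinin and counterstain with DAPI, so that interstitial nuclei can be excluded.
6. Image at fixed settings and score myocyte nuclei blind to genotype, using one threshold throughout.
7. Find the positive fraction for each animal. Estimate loss as 1 − (K ÷ C), where K is the mean fraction in deleted hearts and C is the mean in intact transgenic hearts.

Non-myocytes do not express the transgene, so weak staining in them does not mean that the run failed. The intact transgenic hearts serve as the positive control.

The evidence on this clone is qualitative, and laboratories have not all had the same experience. Confirm that control myocyte nuclei stain clearly in every batch. Provided they do, the drop in positive nuclei can be read in the usual way, as loss of RBPJ.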